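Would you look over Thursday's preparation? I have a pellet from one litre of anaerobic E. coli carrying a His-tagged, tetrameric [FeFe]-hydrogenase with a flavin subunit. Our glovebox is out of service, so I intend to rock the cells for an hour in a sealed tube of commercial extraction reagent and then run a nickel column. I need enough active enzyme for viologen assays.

I would replace the rocking step with sonication. Those reagents are usually detergent cocktails, and you could collect a respectable protein peak that has lost nearly all its activity. Active enzyme is recoverable without the box.

1. Sparge all buffers to saturation with nitrogen, and keep pellet and lysate under argon.
2. Take up the cells in 10 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl and 25 mM imidazole, containing 1 mM DTT, 2 mM FMN, lysozyme and DNase I.
3. Sonicate below 10 °C at about 20% amplitude, resting 5 seconds after each 5-second pulse. Three to five minutes of pulses is an untested starting point, so stop when released protein plateaus.
4. Spin sealed at 20,000 × g and 4 °C for 20 minutes, and load immediately.
5. Assay extract and eluate per milligram under hydrogen, with nitrogen controls.

The evidence covers only one complex and does not separate detergent damage from oxidation or cofactor loss, so change the buffer too. Whether fresh dithionite helps your enzyme is unknown. Confirm that the resin accepts it, then compare aliquots with and without.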